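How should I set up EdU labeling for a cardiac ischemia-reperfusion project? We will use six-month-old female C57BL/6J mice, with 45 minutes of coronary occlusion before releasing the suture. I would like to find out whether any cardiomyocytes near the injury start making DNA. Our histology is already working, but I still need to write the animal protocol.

The usual choice is a few injections in the first week, but those cannot mark DNA made later. In young adult male FVB/NJ mice with permanent ligation, labeling peaks around days 12–15, at only about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei. Week one gives roughly a tenth of that or less. Your strain, sex, age and injury differ, so check the timing yourself.

Give identical daily EdU courses on days 4–7 and 12–15 to separate groups of at least three injured mice. Harvest each two days after its final dose, identify cardiomyocyte nuclei with Tnnt2 intronic RNAscope, and score blind.

Unlabeled interstitial cells suggest failed delivery or staining. If only interstitial cells label in both groups, the response is absent, too rare or at another time. Equal or higher early counts, with more than a few positive cardiomyocyte nuclei per heart, suggest different timing, so try staggered four-day windows. If the late group is much higher, adopt days 12–15.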